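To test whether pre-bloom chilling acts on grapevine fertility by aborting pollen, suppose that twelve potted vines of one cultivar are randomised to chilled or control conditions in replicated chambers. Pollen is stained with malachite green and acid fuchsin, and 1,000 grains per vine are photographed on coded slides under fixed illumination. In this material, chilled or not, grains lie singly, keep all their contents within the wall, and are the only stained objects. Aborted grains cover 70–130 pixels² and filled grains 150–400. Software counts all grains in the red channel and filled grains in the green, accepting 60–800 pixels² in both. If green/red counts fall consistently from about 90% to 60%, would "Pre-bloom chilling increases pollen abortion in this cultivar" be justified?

The conclusion depends on whether the green/red ratio measures the fraction of filled grains equally well in both treatments.

Malachite green stains the walls of all grains, while acid fuchsin stains the cytoplasm of filled ones. The channel assignment might seem reversed, since aborted grains look green and filled grains magenta. In transmitted light, however, a stain appears dark in the channel it absorbs. Malachite green absorbs red light, so every wall shows in the red channel, while fuchsin absorbs green light, so filled grains stand out in the green. The assignment is correct.

The size filter could distort the ratio if it excluded small aborted grains. These cover 70–130 pixels² and filled grains cover 150–400, so both lie inside the 60–800 window. That window could also admit touching pairs, debris or extruded cytoplasm, any of which might vary with chilling. Here, however, grains lie singly, retain their contents and are the only stained objects in both treatments, which disposes of all three.

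Coded slides and fixed illumination guard against treatment-related differences in imaging and scoring. With 1,000 grains per vine, the counting standard error is about one to one and a half percentage points, far below a 30-point fall. Grains are only subsamples, but randomised vines in replicated chambers provide true replication, and a consistent fall across them is not plausibly explained by one unusual plant or chamber.

Finally, a filled grain is not necessarily able to germinate, and more abortion does not by itself prove that abortion causes any loss of fertility. The proposed sentence claims neither. It concerns only abortion, which loss of cytoplasm measures directly, and it is confined to the cultivar tested.

A consistent fall from about 90% to 60% would thus mean that aborted grains rose from about 10% to 40%. The statement "Pre-bloom chilling increases pollen abortion in this cultivar" would be justified, and the experiment can proceed as planned.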